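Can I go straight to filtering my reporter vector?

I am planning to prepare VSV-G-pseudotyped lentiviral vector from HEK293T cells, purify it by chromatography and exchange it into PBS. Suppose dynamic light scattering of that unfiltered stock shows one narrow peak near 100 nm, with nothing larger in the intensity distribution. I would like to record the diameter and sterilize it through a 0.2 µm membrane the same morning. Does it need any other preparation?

Best answer: Your unfiltered stock would already show only single-virion-sized particles, with no serum added, and that settles it. Trouble arises when serum-grown VSV-G vector has too little serum protein relative to virus and forms clusters near 400-500 nm. A 0.2 µm filter then removes vector, unless you first disperse it with serum. Large particles scatter strongly, so a substantial cluster population would be conspicuous in your intensity distribution. With no such peak, there is nothing to disperse. Record the diameter and filter as you planned.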